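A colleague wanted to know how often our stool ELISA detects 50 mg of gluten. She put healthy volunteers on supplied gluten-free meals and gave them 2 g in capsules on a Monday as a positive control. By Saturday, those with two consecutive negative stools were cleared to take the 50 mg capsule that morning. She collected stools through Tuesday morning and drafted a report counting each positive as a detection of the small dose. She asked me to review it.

The draft treats two negative stools as proof that the first dose had cleared. After a gram dose, however, gluten peptides can reappear following several negative days, even a week or more after ingestion. Their concentrations can match those from a fresh 50 mg.

Time each positive from both doses, using provisional windows of 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. A stool from the second Monday is two days from one dose and seven from the other, so it fits both. Here, everyone's entire 50 mg window lies inside the earlier one. Those positives should read "indeterminate, possible carryover". Report the rate with them counted as detected and then as undetected, and state that this design cannot isolate the small dose.

In a repeat, give 50 mg first and allow about four days before the 2 g. Begin more than a week after the last ordinary meal, and also require negative stools. The windows rest on little evidence, so check them in volunteers given only 2 g.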